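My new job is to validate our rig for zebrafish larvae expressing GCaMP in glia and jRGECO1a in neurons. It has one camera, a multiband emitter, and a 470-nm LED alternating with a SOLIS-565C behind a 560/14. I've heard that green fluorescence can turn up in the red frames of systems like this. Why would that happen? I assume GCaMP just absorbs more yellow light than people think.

That assumption looks weak. The 565-nm LED barely excites purified EGFP, and with violet blocked, I should expect less than one percent of the green signal in red frames at typical settings.

There is another route. This LED has a smaller peak at about 425 nm, which can make it through the 560/14. Whatever GCaMP fluorescence it excites will pass our emitter and be counted as red. The peak is real, but whether it causes contamination worth worrying about hasn't been established.

I'll fit an inexpensive 450-nm excitation longpass regardless. Then I'll image GCaMP-only larvae and nonexpressing siblings with each LED, keeping our usual power and exposure. I'll subtract the sibling values and rescale the 565-nm residual to the green brightness of our double-labeled fish.

A residual that is negligible against jRGECO1a means I can approve the red channel without unmixing. A larger one means comparing with and without the longpass. If the filter takes away more than its passband loss, I've found violet leakage and it stays permanently. Otherwise, I'll recheck how well the siblings match before blaming direct excitation.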